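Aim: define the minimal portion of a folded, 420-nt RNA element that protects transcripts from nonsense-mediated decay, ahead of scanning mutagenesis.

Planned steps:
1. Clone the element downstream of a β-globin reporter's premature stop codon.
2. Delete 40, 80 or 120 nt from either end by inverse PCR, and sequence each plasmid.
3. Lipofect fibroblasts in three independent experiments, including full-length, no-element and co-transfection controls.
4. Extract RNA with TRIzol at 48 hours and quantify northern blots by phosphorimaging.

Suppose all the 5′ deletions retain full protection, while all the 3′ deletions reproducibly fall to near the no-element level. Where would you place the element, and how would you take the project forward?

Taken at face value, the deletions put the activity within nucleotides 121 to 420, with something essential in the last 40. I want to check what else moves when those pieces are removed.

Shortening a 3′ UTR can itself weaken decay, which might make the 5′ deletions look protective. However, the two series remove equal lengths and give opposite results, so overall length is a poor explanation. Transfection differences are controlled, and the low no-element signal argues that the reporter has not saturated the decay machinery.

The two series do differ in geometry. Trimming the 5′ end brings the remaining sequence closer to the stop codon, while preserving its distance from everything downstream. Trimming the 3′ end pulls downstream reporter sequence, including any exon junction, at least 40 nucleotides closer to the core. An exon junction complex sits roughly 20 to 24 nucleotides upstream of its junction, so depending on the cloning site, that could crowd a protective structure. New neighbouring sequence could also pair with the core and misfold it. But the reporter is not the only source of new pairing partners. What does each cut leave behind within the element itself?

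This RNA is folded, and a single domain can easily span more than 120 nucleotides. If a dispensable one lies at the 3′ end, every deletion in the series could leave part of it without its normal partner, free to pair with the core and disable it. Three failures would then be one artefact repeated, and replication would reproduce it faithfully. Restoring the length with filler would address spacing, but would leave that remnant in place. Cutting deeper could remove it, and any recovery would show that neither the terminal sequence nor its length is needed. I cannot tell whether that will happen, but stopping now risks scanning a long stretch of irrelevant RNA.

I would call 121 to 420 sufficient in this reporter and leave both boundaries open. Guided by a predicted fold, I would extend both series, placing several cuts 5 to 10 nucleotides apart just past each domain's inner edge, and stop only when removing the next whole domain also fails. I would then combine the best trims from each end and scan the shortest fragment that reproducibly protects.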